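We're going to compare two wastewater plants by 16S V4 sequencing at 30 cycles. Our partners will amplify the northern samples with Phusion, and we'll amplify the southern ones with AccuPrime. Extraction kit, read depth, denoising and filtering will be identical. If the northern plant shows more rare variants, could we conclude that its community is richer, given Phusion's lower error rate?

Not from that alone. Your groups differ in a tool, and your reassurance covers just one way that tool can mislead. Being better at avoiding one artefact doesn't limit how much it produces of a second.

Phusion miscopies fewer bases, but after denoising both enzymes leave very few such errors. It can also make several times more chimeras than AccuPrime, though the evidence is narrow. These splices of related templates often survive filtering and appear as rare variants, so they could create your northern excess.

Low base error is no evidence of low chimera formation. Have both labs amplify the same mock community under their own conditions, and count chimeras against its known sequences. Don't rely on the percentage your software removes, since a small figure may mean poor detection. Then amplify both plants' extracts with whichever enzyme gives few chimeras and adequate yield, at one low cycle number, and compare richness from those libraries.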